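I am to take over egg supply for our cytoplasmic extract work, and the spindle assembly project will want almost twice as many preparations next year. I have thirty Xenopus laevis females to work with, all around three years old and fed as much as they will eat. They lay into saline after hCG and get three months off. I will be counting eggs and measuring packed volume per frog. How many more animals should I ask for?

Possibly none. Scaling up the colony assumes one clutch per rest period, yet a rested female lays a similar number of eggs when induced again a week later. With ethical approval, I can give 500 U hCG, repeat it on day seven and then allow the three months, for nearly double the eggs. Each frog pays with an additional procedure and a larger corticosterone peak, which is gone by her next cycle.

Quality needs watching. Second clutches cleave at about two-thirds of the first week's proportion, though that could reflect sperm, day or chance. For several sessions I will induce rested females alongside the repeats, count each clutch separately and fertilise samples with one sperm preparation. I will also make separate extracts and compare spindle assembly.

Is this certain to double my usable extract? No. The egg numbers hold up, but they cannot tell me how the cytoplasm will perform. I will start the paired inductions with several frogs, and extend them to the colony if the extracts work equally well.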